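**Before calling a gene dispensable**

A component can seem unnecessary when it has little work to do. Yeast storing fat only as steryl esters make so few droplets at 30°C that losing the assembly protein seipin barely shows. At 37°C the defect is plain, probably partly because there is more fat to package. Sensitivity may therefore depend on workload.

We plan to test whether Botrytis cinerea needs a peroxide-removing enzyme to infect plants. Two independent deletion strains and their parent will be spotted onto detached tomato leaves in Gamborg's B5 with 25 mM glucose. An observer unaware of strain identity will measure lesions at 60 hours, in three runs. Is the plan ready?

The verdict would rest on one environment, where an underused defence could vanish unnoticed. Detached tomato is the counterpart of the cool culture: it largely conceals detoxification defects visible on other hosts. Lighter oxidative stress is only a suggested reason, but the risk is a false "dispensable". There is no single dial like temperature here, since different hosts reveal different genes, so widen the plan first.

1. Add attached bean, Nicotiana benthamiana and Arabidopsis, five plants each per run, and inoculate in parallel.
2. Score lesion area and frequency, and test the strain × host interaction. Limit any negative claim to these assays.
3. Measure the mutant-to-parent ratio on normal and burst-impaired RBOHD Arabidopsis. A reliably higher ratio on impaired plants supports a role against host oxidants.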